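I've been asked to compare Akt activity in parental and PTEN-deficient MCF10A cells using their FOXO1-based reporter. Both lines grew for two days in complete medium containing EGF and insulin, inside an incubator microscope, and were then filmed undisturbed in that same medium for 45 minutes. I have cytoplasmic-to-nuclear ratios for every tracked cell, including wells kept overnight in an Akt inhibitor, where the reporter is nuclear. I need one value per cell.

These ratios arise because phosphorylation by Akt shifts the reporter into the cytoplasm. When starved cells suddenly receive EGF plus insulin, export unrelated to Akt also contributes for about an hour, and I would score later. My cells, however, have sat in the same medium for two days. The first frame marks no stimulation, so there is no transient to wait out.

I'll take each nonmitotic cell's median ratio across all 45 minutes and compare the lines across replicate cultures, using the inhibited wells as my low reference.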